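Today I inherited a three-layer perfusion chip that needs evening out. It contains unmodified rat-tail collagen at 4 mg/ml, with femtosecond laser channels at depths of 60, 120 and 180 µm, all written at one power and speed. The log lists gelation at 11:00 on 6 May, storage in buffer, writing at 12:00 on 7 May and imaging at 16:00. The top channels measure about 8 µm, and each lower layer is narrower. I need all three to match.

The standard fix is to increase the dose with depth, which falls short if the collagen was written freshly set and its lumens closed with their bubbles. Here the log puts 25 hydrated hours between gelation and writing. This gel had its day to age, so I can read the pattern as ordinary narrowing with depth and calibrate as usual.

I will keep the existing preparation schedule and use a spare day-old gel. With the optics unchanged, dose goes as power over scan speed, so I will hold the power steady and try a series of slower scans at 120 and 180 µm. The current setting at 60 µm will be my reference.

Once the gas has dispersed, allowing up to two hours, I will take confocal reflectance cross-sections and pick the speed that gives about 8 µm in each layer. Then I will write the full chip with those three speeds, let it clear and check every layer with roughly 0.5 µm fluorescent beads before anyone adds cells.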